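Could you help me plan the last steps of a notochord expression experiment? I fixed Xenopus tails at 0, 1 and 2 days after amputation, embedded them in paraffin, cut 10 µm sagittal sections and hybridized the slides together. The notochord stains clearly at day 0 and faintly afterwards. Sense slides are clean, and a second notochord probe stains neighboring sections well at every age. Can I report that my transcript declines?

Yes, that is a reasonable reading, and your standard protocol is suitable.

A fading notochord signal is suspect when tails are hybridized whole. In that format, a fresh amputation lets reagents in, whereas the epithelium that grows over it within a day keeps them out. Healed specimens then need longer digestion, washing and development before a blank means much.

You sectioned before adding probe, however. The blade exposed the notochord interior at every age, so wound closure could not govern access. Your second probe also indicates that the later specimens retain detectable RNA. There is no reason to lengthen protease treatment, which could damage the sections.

Finish in the usual way. Repeat with independent clutches, keep all ages in the same staining run, and compare sections passing through the notochord at matching distances from the amputation plane. Photograph them with fixed settings and show both controls. Describe the result as a qualitative decrease in notochord transcript, since the depth of a color precipitate does not give a reliable fold change.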